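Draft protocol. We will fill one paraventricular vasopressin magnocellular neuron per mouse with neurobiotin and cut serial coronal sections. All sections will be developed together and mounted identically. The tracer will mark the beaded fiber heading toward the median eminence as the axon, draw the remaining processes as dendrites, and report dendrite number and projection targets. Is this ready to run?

Comments. Uneven shrinkage often frustrates alignment, but your identical processing should keep it small. The weaker point is that one class is recognised by its features while the other is defined by subtraction. Such a rule can never reveal a second member of the first class, because it has already given that member another name.

In rats, these neurons can have several axon-like processes arising from the soma and proximal dendrites. That rests on few cells and is only grounds for suspicion in mice. If it holds, though, your draft would report too many dendrites and too few targets. Classifying each process by its whole course should show whether the concern applies, so amend the protocol as follows.

1. Image vesicular glutamate transporter 2 on candidate axons before permanent development.
2. Inventory all processes at 100×, checking neighbouring sections and photographing each origin through focus. Continue after the first axon.
3. Trace each to its end. Call an independent process axon-like if it carries the transporter, keeps its diameter over a long distance, or branches widely into fine strings of beads. Beading alone is insufficient.
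4. If label stops at a myelinated tract, inspect the tract and its targets for its return, and draw any gap as an inferred connection.
5. Tabulate independent axons, collaterals and ambiguous beaded processes separately, giving minimum totals with and without the ambiguous ones.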